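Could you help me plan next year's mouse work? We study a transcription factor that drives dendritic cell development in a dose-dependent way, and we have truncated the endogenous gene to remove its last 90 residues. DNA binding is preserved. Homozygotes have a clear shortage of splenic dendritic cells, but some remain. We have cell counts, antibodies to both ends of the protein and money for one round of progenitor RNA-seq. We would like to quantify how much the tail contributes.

Start breeding the truncation over a null allele now, and hold the sequencing until you have measured protein. Losing a regulatory tail can raise a factor's level two- to threefold, possibly by weakening repression of its own gene. Your remaining dendritic cells may depend on that excess, in which case homozygotes would understate the tail's importance.

1. Cross truncation carriers (Δ/+) with null carriers (+/−). Expect a quarter each of Δ/−, +/−, Δ/+ and +/+. Intercross Δ/+ for homozygotes, and arrange a complete-loss reference, made conditionally if nulls die.

2. Run intracellular flow on stage-matched progenitors with your N-terminal antibody, since the other has lost its target. Use geometric means to calculate R = (mutant − null)/(wild type − null). Check the factor's mRNA too, because a rise in both suggests feedback.

3. Choose whichever of Δ/Δ and Δ/− has R closest to one for the main flow and RNA-seq comparison with +/+. This choice matters most. It will probably be Δ/− if homozygotes have at least double the normal protein, whereas homozygotes suffice if their level is unchanged. With a slight excess, one copy may undershoot, so also compare Δ/− with +/−.

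4. Count dendritic cells in both mutants. Lower protein and fewer cells in Δ/−, with +/− close to normal, support compensation in homozygotes. Some readouts may not shift. If Δ/− still overexpresses, even its defect may be an underestimate.

5. Confirm that stages match before quoting a fraction of the null effect. Sort with markers the factor does not regulate and compare global expression profiles, because an earlier arrest in nulls inflates the denominator. List genes altered only in nulls separately, as they could reflect either stage or retained function.

This approach rests on evidence from one factor, with the feedback mechanism inferred, so your own protein measurements should govern the choice.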